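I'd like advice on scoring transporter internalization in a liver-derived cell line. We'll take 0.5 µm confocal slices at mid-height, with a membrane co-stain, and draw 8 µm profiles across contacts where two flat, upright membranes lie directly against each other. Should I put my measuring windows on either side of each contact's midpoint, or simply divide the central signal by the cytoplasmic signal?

A thin slice through a boundary can mislead if the middle holds membrane in some places and nothing in others, because dimness then needn't mean loss of protein. Bile canaliculi offer both microvilli and open lumen, which is probably why their centers report retrieval less well than their flanking junctions do.

Your contacts have no cavity to fall into. The two membranes are closer than light can resolve and run vertically through the slice, so the center always contains them. Flanking windows would mostly sample cytoplasm.

Use center over cytoplasm. Place the central window on the co-stain peak, keep its width fixed, and expect internalization to lower the ratio.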